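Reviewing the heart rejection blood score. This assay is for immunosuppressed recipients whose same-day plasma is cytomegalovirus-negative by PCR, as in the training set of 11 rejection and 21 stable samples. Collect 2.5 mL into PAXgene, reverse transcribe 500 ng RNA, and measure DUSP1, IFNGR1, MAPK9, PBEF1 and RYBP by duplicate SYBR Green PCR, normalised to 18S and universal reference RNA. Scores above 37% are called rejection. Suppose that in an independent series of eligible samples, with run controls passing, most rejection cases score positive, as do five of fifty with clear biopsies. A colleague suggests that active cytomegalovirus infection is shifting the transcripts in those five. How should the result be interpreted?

I begin in the patient, where cytomegalovirus could certainly alter leukocyte composition and inflammatory transcripts. But all five samples were eligible, so their same-day plasma was PCR-negative, just as in the training set. For the suggestion to hold, infection would have to be active enough to shift whole-blood RNA while leaving no detectable viral DNA in plasma. Very early or tissue-confined infection, particularly in the gut, can escape plasma testing, so an occasional case is conceivable. It is a poor explanation for five of fifty stable samples, and nothing given points to it.

Next I follow the RNA. PAXgene lyses the cells and stabilises their transcripts at collection, leaving little opportunity for induction in the tube. Losses in extraction and reverse transcription are largely handled by fixed input and 18S normalisation, and the reference RNA aligns runs. Residual variation could tip a score lying near 37%, but with controls passing I have no grounds to suspect a systematic fault. A threshold fitted to only 32 samples would be expected to misclassify some new patients anyway.

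Finally, the score is compared with a biopsy, which samples little tissue and can miss patchy rejection. One or more of the five might have real disease, but I cannot reclassify them on the strength of the very test being evaluated.

I would count the five as false positives against biopsy and report a specificity of 90%, with a 95% interval of roughly 78% to 97%, alongside the observed sensitivity. The score is detecting most rejection in cytomegalovirus-negative recipients, with an imperfect but unsurprising error rate. Active cytomegalovirus is an unlikely cause and gives no reason to exclude those samples or move the threshold. The five merit ordinary clinical follow-up, with further viral testing only if symptoms suggest it.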